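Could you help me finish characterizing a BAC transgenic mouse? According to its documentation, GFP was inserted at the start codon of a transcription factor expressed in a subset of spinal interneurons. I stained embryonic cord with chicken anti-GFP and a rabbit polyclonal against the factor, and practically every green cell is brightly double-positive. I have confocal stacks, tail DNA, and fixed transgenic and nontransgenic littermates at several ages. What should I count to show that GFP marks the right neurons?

Before counting, find out what the rabbit antibody is binding. A construct described as a start-codon insertion can retain native codons in frame with GFP, and a couple of dozen residues can be enough for recognition. Both channels would then detect the reporter, giving almost complete overlap even in the wrong neurons. Nobody knows how common this is, so check your line.

1. Compare the rabbit stain in transgenic and nontransgenic cord in single confocal planes. Suspect a fusion if a normally nuclear signal fills the cytoplasm and traces GFP. Image at higher gain too, since overlooking dim endogenous staining would exaggerate how many native cells GFP captures.

2. Amplify the junction from tail DNA with one primer in the 5′ untranslated region and one in GFP. Sequence and translate the product, then compare any native residues with the immunogen.

3. If there is a fusion, express it in cells lacking the factor and stain them. Signal that follows the fusion shows recognition. Include plain GFP and a sample without anti-GFP to control for bleed-through and secondary cross-reactivity.

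4. If the fusion is recognized, discard the overlap as evidence. Choose an independent marker, M, for these interneurons. Stain for M and the factor in nontransgenics, and for M and GFP in age-matched transgenics.

5. Taking X as the factor or GFP and N as a cell count, calculate composition, N(X+ and M+)/N(X+), and coverage, N(X+ and M+)/N(M+). Compare both between groups, including an age when the native pattern changes. A faithful reporter should follow that change.

Matching fractions support agreement between populations. A cell-by-cell claim needs an antibody against a region missing from the fusion, or in situ probes against RNA missing from the transgene transcript. If the reporter carries none of the antibody's epitopes and staining matches the nontransgenic pattern, simply count double-positive cells.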